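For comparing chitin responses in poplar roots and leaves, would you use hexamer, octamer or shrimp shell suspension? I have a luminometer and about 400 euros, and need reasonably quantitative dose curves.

I'd use the octamer, since it is a strong, defined elicitor that gives molar dose curves. A few milligrams should fit your budget and cover many plates, but get a quote.

1. Make a 100 µM stock in water, check that it dissolves fully, and freeze aliquots.
2. Rest leaf discs and root segments overnight in water in white plates.
3. Test 1 nM to 10 µM plus mock, with eight replicates, using 100 µM luminol and 10 to 20 µg/mL peroxidase. Read immediately for 45 minutes, switching to L-012 if roots are faint.
4. Compare EC50s, since raw light output differs between tissues.
5. Root chitinases can cleave octamer, mimicking lower sensitivity. To check whether this matters in poplar, repeat both curves with the inhibitor acetazolamide (1 mM, 30 minutes before and during exposure), with solvent and flg22 controls.

Hexamer is cheaper and more soluble, so it suits many repeats, but usually needs higher doses. Shrimp shell suspension settles and varies, so keep it as a positive control.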